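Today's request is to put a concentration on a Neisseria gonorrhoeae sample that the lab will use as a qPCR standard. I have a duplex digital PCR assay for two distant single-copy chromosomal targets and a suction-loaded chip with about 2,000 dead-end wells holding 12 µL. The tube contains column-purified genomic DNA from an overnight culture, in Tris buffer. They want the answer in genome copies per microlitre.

Gonococci on this chip make me pause over loading order. When the aim is to count intact cells, PCR reagents can lyse them before partitioning and scatter their targets among wells. In that case I would load cells in medium, then mix, then oil, because hurrying a premix only shortens the contact. But this tube holds purified DNA. There are no cells left to lyse, and I am counting target copies whether or not they travel together. Ordinary premixing is right.

1. I will estimate the DNA concentration by fluorometry and dilute to roughly 500 genome copies per µL, recording the dilution factor. That should leave plenty of both positive and negative wells.
2. For each chip, I will combine 7.5 µL of 2x master mix, 3 µL of diluted DNA, and primers, probes and water to 15 µL. I will mix thoroughly so that the template is evenly distributed.
3. I will fill the wells in a single pass, seal with oil, and run the assay's usual cycling program.
4. For each target, I will take the fraction of negative wells, q, and calculate mean copies per well as −ln(q). Every positive well counts for that target, whether or not the other target is present.
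5. I will divide by the well volume, nominally 0.006 µL, then multiply by five for dilution into the reaction and by my earlier dilution factor.
6. I will include a no-template control and a second dilution. The control should be blank, and the dilutions should agree after correction.

Many wells will probably show just one target, because extraction breaks chromosomes into pieces. That does no harm to this measurement. The two targets should give similar concentrations, and if they do, I will report their mean with its uncertainty. If they differ markedly, I will examine the thresholds and each assay's performance before assigning a value.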